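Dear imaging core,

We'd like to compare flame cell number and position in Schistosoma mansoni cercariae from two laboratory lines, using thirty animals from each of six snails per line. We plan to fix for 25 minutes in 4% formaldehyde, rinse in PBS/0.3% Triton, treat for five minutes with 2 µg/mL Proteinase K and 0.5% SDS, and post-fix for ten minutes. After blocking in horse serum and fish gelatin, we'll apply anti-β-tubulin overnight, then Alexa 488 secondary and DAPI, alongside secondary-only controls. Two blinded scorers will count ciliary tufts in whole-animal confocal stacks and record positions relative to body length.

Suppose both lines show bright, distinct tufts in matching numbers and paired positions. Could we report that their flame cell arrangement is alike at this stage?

Whole-mount staining depends on antibodies reaching the interior, so I start with the cercarial surface. Unlike a soft embryo, a cercaria has a dense glycocalyx and a tough tegument, which could leave deep cells unlabelled. Your Proteinase K and SDS step addresses that barrier, and the post-fix stabilises the tissue afterwards. Poor penetration or overdigestion should produce faint, ragged or inconsistently missing tufts, which would not fit the bright, paired pattern you describe.

I next ask whether a tuft is a fair marker for a flame cell. Each flame cell carries one compact bundle of cilia, but β-tubulin also occurs in nerves, sensory endings and ciliated stretches of the excretory ducts. Nerves and surface endings are distinguishable by shape and depth in confocal stacks. Duct cilia are closer mimics and could inflate an absolute count. However, your claim is comparative, and to conceal a difference, one line would need duct tufts precisely where the other has flame cells, on both sides and across snails. That seems unlikely.

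Cercariae are also muscular and readily lose their tails, so their geometry is less fixed than that of many specimens. Scaling to body length handles much of the variation in contraction, and uneven contraction would more likely add scatter than bring different arrangements into agreement. Tail loss could remove the pair near the tail base, but it would be obvious in whole-animal stacks. Cercariae from one snail may be clones, although six snails per line means the comparison does not rest on a single infection.

Given that result, I would go ahead as planned and report that flame cell number and arrangement, as shown by ciliary tufts, are alike in these two lines at the cercarial stage. I am fairly confident in that reading, because the risk of these artefacts creating a false match appears small.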